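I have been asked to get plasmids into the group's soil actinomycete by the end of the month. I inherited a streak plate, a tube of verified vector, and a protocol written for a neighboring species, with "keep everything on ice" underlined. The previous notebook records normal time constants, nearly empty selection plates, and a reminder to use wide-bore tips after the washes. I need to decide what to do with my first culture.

Why would washed cells need wide-bore tips? I suspect they were sticking together. Cold can do that to some actinomycetes, and the underlined instruction was meant for a different organism. My instinct is to raise the voltage, but that seems unlikely to help if DNA cannot reach the middle of a lump.

I will therefore start with wash temperature. I will harvest without pre-icing and make two equal portions, one for cold solutions and one for solutions left on the bench. Each gets three water washes and a 10% glycerol wash, followed by a look down the microscope. Then I will match densities, give both the same brief time on ice, and pulse identically, with no-DNA controls.

For each portion, I will divide the colony count by micrograms of DNA times the fraction plated. I cannot lean on viable counts, since one lump scores as one survivor.

Warmer washing is hardly established across strains, so I want repeats from fresh cultures. If it reliably gives a smoother suspension and more PCR-confirmed clones, I will rewrite our protocol.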